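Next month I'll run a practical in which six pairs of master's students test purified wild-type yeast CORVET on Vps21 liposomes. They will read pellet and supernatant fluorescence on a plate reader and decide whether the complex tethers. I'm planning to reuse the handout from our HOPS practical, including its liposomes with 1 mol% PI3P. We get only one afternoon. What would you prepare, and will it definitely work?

Rewrite the liposome section, or your students may declare active protein dead. CORVET is much fussier than HOPS and needs high PI3P in an appropriate background.

Give them 10 mol% PI3P in a mixture that also has, by mol%, 37.6 PC, 18 PE, 4.4 PS and 2 PA, each dilinoleoyl, with 18 soy PI, 8 ergosterol, 1 dipalmitoyl CDP-diacylglycerol and 1 fluorescent PE. Cheaper palmitoyl-oleoyl or PC/PE-only versions fail even with that much PI3P.

Supply 100 nm vesicles carrying one prenylated, GTP-loaded Vps21 per 1,000 lipids. Each pair should incubate 0.17 mM lipid with 100 nM CORVET at 27 °C for 10 minutes, spin, and look for signal above both buffer-only and Vps21-free tubes.

I can't promise success with untested reagents. The recipe is known to work for wild-type yeast CORVET at these settings, but degraded lipids, poor Rab loading or a damaged complex can still defeat it. Rehearse once, check those three things if it fails, and put the 10 mol% recipe in the handout.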